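Placental alkaline phosphatase is used to reveal where an introduced gene is expressed in a mouse. Heat and an inhibitor are meant to silence the animal's own phosphatases, leaving only the reporter. In kidney, an unidentified enzyme can survive both and masquerade as expression. Reasoning by elimination works only when the rival has really been eliminated.

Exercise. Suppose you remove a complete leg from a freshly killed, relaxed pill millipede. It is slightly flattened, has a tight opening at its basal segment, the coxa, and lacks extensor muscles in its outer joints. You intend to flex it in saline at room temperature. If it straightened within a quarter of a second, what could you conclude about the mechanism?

Solution. Answering "elasticity" would be another argument by elimination, with the rival's absence unchecked. Removing the trunk stands in for heat and inhibitor, while fluid left inside the leg could be the resistant background that inflates the result.

You could conclude only that passive extension needs no trunk pressure. Detached spirostreptid millipede legs probably remain hydraulic, because a narrow coxa holds in hemolymph that flexion pressurizes. Your animal's anatomy justifies the same suspicion. Cut off the coxa and repeat the bend, watching for abrupt slowing. Next, sever the segments flanking one joint at their midpoints. Credit elasticity only if this open piece extends quickly, then try to locate the spring by cutting the ventral membrane while preserving the dorsal hinge.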